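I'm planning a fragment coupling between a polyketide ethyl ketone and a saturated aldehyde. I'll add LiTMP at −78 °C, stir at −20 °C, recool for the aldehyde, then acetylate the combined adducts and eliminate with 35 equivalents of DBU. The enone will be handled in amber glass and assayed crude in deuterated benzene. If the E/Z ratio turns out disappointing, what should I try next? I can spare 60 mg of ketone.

Most people would suspect isomerization by light or silica, but you will be measuring shielded enone that has never touched a column.

Look instead at where the route branches into several intermediates that you expect to merge again. When merging is incomplete, a fault appears in the last reaction although it was introduced well before, and troubleshooting naturally goes to the wrong step.

Your branch point is the aldol addition. The spell at −20 °C probably alters the enolate's geometry or aggregation, giving a different population of diastereomers that do not all eliminate equally cleanly to E. That explanation is unproven, but you could easily spend your 60 mg screening elimination bases and times, then conclude that the coupling is inherently unselective.

Change the enolization first, ideally before your first run. With such ketones, going above −30 °C gives around 3:1 E/Z, while going no higher than −50 °C gives excellent E selectivity. Don't expect recooling or more DBU to undo the warming. Add 2 equivalents of LiTMP dropwise to the ketone, about 0.05 M in THF, at −78 °C. After 30 minutes, bring the solution to −50 °C by internal thermometer for 20 minutes, which should suffice for full conversion. Return to −78 °C and allow 2 hours with 1.5 equivalents of aldehyde. Leave the other two reactions as they are, and judge the change only after elimination, from the crude β-vinyl integrals.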